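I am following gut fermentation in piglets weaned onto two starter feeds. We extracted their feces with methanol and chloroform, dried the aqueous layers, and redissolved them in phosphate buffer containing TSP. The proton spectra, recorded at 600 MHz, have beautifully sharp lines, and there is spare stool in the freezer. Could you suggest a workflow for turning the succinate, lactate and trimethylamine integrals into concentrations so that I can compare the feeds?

Your extracts never passed through an ultrafilter. Methanol–chloroform extraction can leave broad signal at 1–5 ppm, probably macromolecular, even when lines are sharp. Each integral gains background height times window width, which could mimic a feed effect in weak peaks.

Overlay the spectra at equal scale and magnify that range. If the baselines are flat and coincide, integrate normally. Otherwise, proceed as follows.

1. Prepare fecal water from the spare stool.
2. Rinse 3 kDa filters ten times to remove glycerol.
3. Filter at 14,000 × g for 30 minutes at 4 °C, add TSP, and reacquire.
4. Confirm that the baselines now agree.
5. Multiply each metabolite-to-TSP area ratio by the TSP concentration and by 9 divided by the peak's proton count, allowing for dilution.

Use this preparation for every piglet, because solvent extracts tend to give lower concentrations and cannot be pooled with filtrates. Support for filtration is mostly visual, and fouled membranes may retain metabolites, so verify your three targets by standard addition, spiking before filtration.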